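The compound PIR3.5 has one job: to show how many cells the kinase inhibitor IPA-3 would kill without inhibiting its kinase. In certain leukaemia lines, though, it is deadlier than the inhibitor, and nobody knows why. Subtract it, and you erase whatever the inhibitor really does.

Now take a fungus with a gene switched down in the mouse lung but on in the brain. The brain looks like a free control. Yet fungal numbers can fall there too, probably from excess expression, so the lung effect seems small. The biology differs, but both yardsticks have moved.

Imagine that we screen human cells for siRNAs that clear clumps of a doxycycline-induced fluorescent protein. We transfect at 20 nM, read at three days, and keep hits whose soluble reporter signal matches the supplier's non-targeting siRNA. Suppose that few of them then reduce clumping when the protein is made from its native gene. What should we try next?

Before screening more genes, notice that "normal expression" was defined by one intervention. Whatever that intervention suppresses, a hit can suppress unnoticed. Our control siRNA stands where PIR3.5 and the brain stood. If it turns down the inducible reporter, we have kept hits that do likewise, and those might do nothing to a native gene.

In fly cells, a non-targeting dsRNA can lower reporter expression, possibly through a single stray match. That slender evidence justifies a check in human cells, so run a small plate next. Compare your control with untreated cells, mock-transfected cells and an unrelated siRNA at 20 nM, all given equal doxycycline. Measure brightness per cell in independent repeats. If only your original control is low, replace it and retest the retained hits for both expression and clumping.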